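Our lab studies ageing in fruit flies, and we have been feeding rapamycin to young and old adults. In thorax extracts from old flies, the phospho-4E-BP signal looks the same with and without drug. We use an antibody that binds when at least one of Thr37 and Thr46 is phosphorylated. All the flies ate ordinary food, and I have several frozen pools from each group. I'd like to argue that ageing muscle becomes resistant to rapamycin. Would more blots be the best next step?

Use your antibody to capture the digested 4E-BP peptide, and quantify its one-phosphate and two-phosphate forms by mass spectrometry against heavy standards. More blots would only measure their combined signal more precisely. Rapamycin could be depleting the double form while building up the single form, making responsive muscle look resistant. That is only a possibility in your flies until you separate them.

Check the fly sequence for a protease that leaves both sites and the epitope on one fragment, then digest 100–200 µg per pool. Because your flies are unlabelled, add the same quantity of heavy synthetic peptide for each form to every digest. Desalt, capture overnight on antibody beads at 4°C, wash and elute for MALDI. Measure an unmodified 4E-BP peptide with its own beads and standard too, since abundance may change.

Within each age group, divide each form's endogenous/standard ratio in drug-fed flies by that in controls, then by the total 4E-BP fold change. If the double form falls similarly at both ages, these sites do not support your resistance argument.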